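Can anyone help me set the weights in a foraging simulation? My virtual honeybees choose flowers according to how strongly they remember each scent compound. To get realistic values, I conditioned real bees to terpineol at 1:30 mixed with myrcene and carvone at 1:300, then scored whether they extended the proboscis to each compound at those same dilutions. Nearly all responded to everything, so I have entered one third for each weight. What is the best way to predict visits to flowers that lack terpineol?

Best answer: Measure responses to all three compounds at 1:3000 before predicting anything. That is ten times more dilute than your minor components. At training strength, a weak memory and a strong one can both yield a "yes", so your equal weights may only describe the assay's upper limit. If terpineol was learnt best, you would probably overpredict visits to flowers without it.

1. Make each compound at 1:3000, 1:300 and 1:30. The lowest level matters most, since merely equalising strong concentrations can leave responses saturated.
2. Use another set of bees to establish that each compound can be learnt and told apart at 1:3000. Otherwise your weights might reflect detectability.
3. Try the series on your own rig, as solvent and delivery affect release and the evidence for a tenfold step is sparse. Extend it downwards if everything still rivals the blend. If everything fails, try 1:1000.
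4. Condition at least 30 bees per blend, with three rewarded trials ten minutes apart and another the following morning.
5. Test without reward, starting at the weakest level and randomising compounds within each. Separate tests with a blend trial rewarded for 0.5–1 second, which limits extinction without filling the bee. Keep bees that continue answering the blend and state how many you dropped. If your model must distinguish concentration from accumulated training, assign a separate group to each dilution.
6. Repeat with myrcene dominant, carvone dominant and equal ratios, to see whether any advantage tracks concentration.
7. Run Cochran's Q, then McNemar tests against the blend at 0.05/k, where k is nine here. Show the proportions too, because failing to find a difference doesn't justify equal weights.

Use the dilute results to constrain the order of your weights, and simulate a range of values, since response rates aren't memory strengths. The ranking applies only to the blend you trained.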